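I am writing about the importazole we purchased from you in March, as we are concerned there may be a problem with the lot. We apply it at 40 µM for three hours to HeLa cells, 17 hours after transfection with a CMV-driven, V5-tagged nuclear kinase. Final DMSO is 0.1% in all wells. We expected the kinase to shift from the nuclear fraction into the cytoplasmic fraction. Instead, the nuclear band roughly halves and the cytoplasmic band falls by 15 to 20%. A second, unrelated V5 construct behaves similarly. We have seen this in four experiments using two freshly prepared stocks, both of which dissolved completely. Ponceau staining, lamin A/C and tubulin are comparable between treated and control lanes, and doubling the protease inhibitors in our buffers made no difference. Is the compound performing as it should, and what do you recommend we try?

The compound is probably working. Importazole can lower the total amount of a transiently expressed protein within three hours, so the cytoplasmic band may weaken even while import is blocked. What matters is whether the nuclear loss is greater. Your nuclear to cytoplasmic ratio falls to about 0.6 of the DMSO value, which is consistent with reduced import. The overall decline does not occur with every protein or system, so please confirm it in whole lysate.

Since two unrelated constructs respond alike, reduced expression is a plausible reason for the decline. At 17 hours, transient expression is still climbing steeply, so any slowing of transcription or translation leaves treated cells behind, while stable proteins such as lamin and tubulin barely change. Less likely causes are detachment of transfected cells or loss of protein into an insoluble pellet. Your checks already argue against stock preparation, loading and proteolysis after lysis.

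We recommend first splitting one transfection into three wells, harvesting one when treatment begins and the others after three hours of DMSO or importazole. Lyse directly in SDS sample buffer and blot for V5. If the DMSO signal rises while the treated signal lags, reduced accumulation is the explanation. If the treated signal drops below its starting level, check for floating cells and test for turnover with 10 µM MG132. If the two final totals match, look for the missing protein in your fractionation pellet and washes.

For the localisation experiment, include a non-nuclear, CMV-driven V5 protein to estimate the general decline. Check its whole lysates too, as it may not track your kinase. Measure the nuclear to cytoplasmic ratio in each repeat, ideally also by V5 immunofluorescence, and infer import dependence only if nuclear loss consistently exceeds the general decline. If totals drop sharply, try treating at 36 to 48 hours, or use a stable line, and compare 20 and 40 µM for one to three hours. Importazole only blocks new import, so a kinase that rarely leaves the nucleus may shift very little. In that case, inducing its expression with the drug present is a better approach.

To test the lot independently, pretreat untransfected HeLa cells with 40 µM for one hour, add 10 ng/mL TNFα for 30 minutes, and stain for NF-κB p65. If nuclear entry is no lower than with DMSO, please send us the images and lot number so that we can investigate.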